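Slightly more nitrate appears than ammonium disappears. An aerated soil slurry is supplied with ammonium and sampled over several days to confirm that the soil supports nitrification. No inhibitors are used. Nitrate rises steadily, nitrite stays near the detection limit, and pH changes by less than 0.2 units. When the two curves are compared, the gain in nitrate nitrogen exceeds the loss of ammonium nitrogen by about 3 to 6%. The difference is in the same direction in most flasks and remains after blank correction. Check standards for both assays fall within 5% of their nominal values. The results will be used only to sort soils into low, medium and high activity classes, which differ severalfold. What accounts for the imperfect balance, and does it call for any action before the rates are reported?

The small excess most likely comes from mineralization of soil organic nitrogen, and it needs no corrective action. Microbes keep releasing ammonium while the nitrifiers consume it, so the measured fall in ammonium slightly understates the amount oxidized. Ammonium released from exchange sites can have the same effect if only the solution is analyzed.

A small calibration difference could also contribute. With each assay good to about 5%, a consistent offset of 3 to 6% between them is unsurprising, and blank correction would not remove a difference in slope. These data cannot separate the explanations, but none of them matters when the classes differ severalfold. Steady nitrate production, negligible nitrite and stable pH all indicate a well behaved incubation.

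Report the rates from the slope of nitrate against time, per unit dry soil, and assign the classes as planned. It is enough to note that nitrate gain exceeded ammonium loss by 3 to 6%, consistent with concurrent mineralization and analytical uncertainty.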